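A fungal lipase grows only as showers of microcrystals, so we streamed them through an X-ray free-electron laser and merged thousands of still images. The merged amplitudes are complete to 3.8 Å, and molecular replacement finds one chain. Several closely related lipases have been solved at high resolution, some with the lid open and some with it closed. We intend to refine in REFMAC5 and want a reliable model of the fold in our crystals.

Merging stills yields the same quantities as rotating one crystal, namely X-ray amplitudes out to a resolution limit. Their number falls with the cube of that limit, and at 3.8 Å there are typically fewer reflections than atomic coordinates. The missing information must therefore come from restraints.

Close relatives share local distances, so they can provide it. Take those with coverage and identity of 75% or more, ideally over 85% identity, and order them by increasing global plus local r.m.s.d. Feed their ProSMART restraints into 40 cycles, with jelly-body disabled and EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.

Relatives also differ from our protein, so their influence must then be lifted, which one combined run cannot do. Continue from the output for 20 cycles with only jelly-body restraints in their place, at sigma 0.01.

The same reasoning seems to recommend riding hydrogens, which offer contact information for no added parameters. Here the reasoning fails in practice. At resolutions poorer than 3 Å, they tend to cost REFMAC5 roughly half a point of R free, for reasons not yet understood, so specify MAKE HYDROGEN NO. Sparse data likewise seem to call for a low fixed X-ray weight, but automatic weighting usually does better and should stay on. These are empirical rules from single chains and one program version, which paired runs can check on your data.

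We cannot know beforehand which conformation helps most. Try the one, two and three most similar homologues, the one, two and three least similar, and the full set, as well as backbone hydrogen-bond restraints and jelly-body alone.

To weigh fit and geometry equally, define c as the range of R free divided by the range of MolProbity percentiles, using zero if all percentiles match. Then minimise Q = R free + c × (highest percentile − that run's percentile).

R free should fall by some two or three points, with slight optimism from selection. Verify that Ramachandran statistics improve and examine difference density, especially at the lid. A stalled refinement calls for molecular replacement from another conformation.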